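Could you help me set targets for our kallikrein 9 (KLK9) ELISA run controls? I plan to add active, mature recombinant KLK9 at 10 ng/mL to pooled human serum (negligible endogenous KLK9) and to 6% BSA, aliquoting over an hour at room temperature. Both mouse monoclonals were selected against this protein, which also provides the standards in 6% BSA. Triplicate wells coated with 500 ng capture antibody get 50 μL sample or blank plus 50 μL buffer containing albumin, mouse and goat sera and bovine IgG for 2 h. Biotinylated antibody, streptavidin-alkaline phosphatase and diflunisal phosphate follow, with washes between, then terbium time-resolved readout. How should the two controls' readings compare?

Both controls contain 10 ng/mL of the protein used for the standards, so you might expect both to read about 10. The BSA control should.

Serum, however, contains protease inhibitors, and you are adding an active protease. Your spike is roughly 0.3 to 0.4 nM, while α1-antichymotrypsin and α2-macroglobulin are each present at several micromolar, an excess of around ten thousandfold. Even a modest reaction rate would capture much of the enzyme during an hour of aliquoting, and binding can continue in the wells. Serpins distort the protease and α2-macroglobulin encloses it, so monoclonals selected against free KLK9 are likely to miss much of the bound form. The animal sera and IgG in your buffer block heterophilic antibodies but won't prevent this.

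Expect the serum control to read substantially below the BSA control, by an amount you will have to measure. Target about 10 ng/mL for BSA only. For serum, let the spiked pool reach a stable reading before aliquoting and freezing, then assign its target from repeated runs.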